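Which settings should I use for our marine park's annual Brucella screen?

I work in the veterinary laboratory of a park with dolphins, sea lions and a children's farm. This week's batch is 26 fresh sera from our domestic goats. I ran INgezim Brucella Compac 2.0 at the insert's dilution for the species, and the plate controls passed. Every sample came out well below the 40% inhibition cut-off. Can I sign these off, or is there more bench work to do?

Report them as seronegative, using the settings you already used. Your samples are from goats, and the manufacturer established the kit's dilution and cut-off for that species.

Extra work becomes necessary when this blocking assay is applied to animals outside its validation. With dolphins, serum at 1:5 or 1:10 can obstruct the kit's antibody even in unexposed animals, producing false positives. For them, you would start provisionally at 1:20 and check a dilution series against known-negative and culture-confirmed sera, bearing in mind that 1:40 can miss infections. Nothing in your batch calls for that adjustment, and diluting goat serum beyond the instructions could conceal a weak positive.

Just complete the ordinary checks. Confirm that your worksheet calculates inhibition as 100 × (1 − sample optical density / negative control optical density), match the wells to the animal records, and file the control values with the kit lot and dilution. As with any antibody test, a very recent exposure may not show yet, so resample if an animal's history gives you reason.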